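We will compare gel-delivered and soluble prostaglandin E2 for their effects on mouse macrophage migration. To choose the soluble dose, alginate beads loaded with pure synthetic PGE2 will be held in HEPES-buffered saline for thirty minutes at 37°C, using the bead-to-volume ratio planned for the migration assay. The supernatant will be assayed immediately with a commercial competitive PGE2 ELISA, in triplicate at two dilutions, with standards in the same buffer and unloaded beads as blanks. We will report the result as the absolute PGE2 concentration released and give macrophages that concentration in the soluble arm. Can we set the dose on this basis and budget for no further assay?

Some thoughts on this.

I first wonder whether thirty minutes captures the release or only its beginning. PGE2 is about 350 daltons, far smaller than the alginate mesh, and as an anion at neutral pH it should bind the polymer weakly. With a diffusion coefficient around 5 × 10⁻⁶ cm²/s, a bead of 1 mm radius empties with a time constant of three to four minutes, and smaller beads are faster. With ordinary mixing, the supernatant should therefore be near its plateau at sampling. Since the bead-to-volume ratio matches the migration assay, that plateau is the relevant concentration.

Next I ask whether the ELISA would be reading real PGE2. Dehydration to PGA2 takes many hours or longer near neutral pH, so little should form in half an hour followed by immediate assay. Cross-reacting lipids can make immunoassays overread in biological samples (though results on this differ between labs), but here the only prostanoid supplied is pure PGE2, with no cells to make others. Shed alginate or calcium might disturb antibody binding, yet unloaded beads would expose a false signal, and the standards share the buffer.

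The working range also helps. These kits typically read tens to thousands of picograms per millilitre, whereas 100 nM PGE2 is about 35 ng/mL. Samples will probably need substantial dilution, which thins out any interference, and agreement between the two dilutions tests for what remains. I would expect an error of perhaps 10 to 20 percent, which is small for a response that usually spans orders of magnitude in dose. Any serum in the migration medium would bind PGE2 in both arms, so it should not seriously upset the match.

I am fairly confident that you can set the soluble dose this way and budget for no further assay. Provided the two dilutions fall on the standard curve and agree, go ahead and report the value as the concentration released at thirty minutes.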